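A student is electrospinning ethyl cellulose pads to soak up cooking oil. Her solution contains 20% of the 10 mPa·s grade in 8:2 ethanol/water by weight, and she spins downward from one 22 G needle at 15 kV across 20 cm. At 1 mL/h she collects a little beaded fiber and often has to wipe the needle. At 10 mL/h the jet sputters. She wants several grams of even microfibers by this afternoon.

**Which feed should she try next?**

She should step up to 100–150 mL/h, using a fume hood and grounded collector. Spinning recovers beyond the unstable middle rates.

**Why wouldn't the fibers land wet?**

Ethanol loss may precipitate the polymer in flight, while fast flow probably prevents tip drying. These explanations remain tentative.

**How will she recognize success?**

The cone withdraws into the needle while the jet runs steadily. Electron microscopy should show porous, bead-free microfibers, more uniform than her first batch. She should check, because the window may shift between instruments.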